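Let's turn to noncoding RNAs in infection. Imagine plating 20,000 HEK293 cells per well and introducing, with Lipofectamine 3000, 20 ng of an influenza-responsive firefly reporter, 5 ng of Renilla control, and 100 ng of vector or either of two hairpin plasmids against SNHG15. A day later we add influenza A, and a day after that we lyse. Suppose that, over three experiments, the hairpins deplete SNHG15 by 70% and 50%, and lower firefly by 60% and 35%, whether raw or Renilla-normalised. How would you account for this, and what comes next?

I start with what makes the light. Assuming the usual design, the cell transcribes a virus-like firefly RNA that influenza polymerase must copy into message. Less firefly therefore means less viral polymerase activity, from any step between entry and replication, or less available template.

Could the hairpin wells simply have fewer cells or poorer transfection? SNHG15 depletion might slow growth, but explaining a 60% fall that way requires a comparable fall in Renilla. The raw and normalised reductions match, so Renilla has barely moved. I can set aside general toxicity and a misleading denominator.

Next I ask what Renilla would fail to cancel. Such reporters usually depend on RNA polymerase I, whereas Renilla uses polymerase II, and SNHG15 hosts a small nucleolar RNA. However, hairpins mainly attack the spliced transcript after the intronic snoRNA has been released. A large, selective loss of polymerase I output within two days, with Renilla untouched, seems unlikely.

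The empty vector also differs in making no hairpin, so off-target silencing or an interferon response could suppress the virus. Yet DNA load is matched, plasmid hairpins generally provoke little interferon in HEK293 cells, and two different sequences lower the signal in the order of their knockdown. Two points hardly make a dose-response curve, but an artefact would have to be substantial for both sequences, making their shared target the simpler explanation.

My reading is that SNHG15 supports influenza infection or gene expression in these cells, and that depleting it reduces viral polymerase output. Next I would confirm this with viral RNA, nucleoprotein and infectious titres, using a non-targeting hairpin and uniformly transduced or sorted cells so that untransfected cells don't dilute the effect. I would then rescue with hairpin-resistant SNHG15 and test overexpression. Finally, I would compare single-cycle infection with a plasmid-driven minigenome: a reduction in both points to viral RNA synthesis or expression, while a reduction only during infection points towards entry, uncoating or nuclear import.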